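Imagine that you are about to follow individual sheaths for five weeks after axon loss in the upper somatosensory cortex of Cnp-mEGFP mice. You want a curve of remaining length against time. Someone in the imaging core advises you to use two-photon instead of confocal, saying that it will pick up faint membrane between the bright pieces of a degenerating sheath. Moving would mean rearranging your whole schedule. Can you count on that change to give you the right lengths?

No, you cannot count on the change of microscope alone. Two-photon imaging has shown thin connections of a kind that confocal can miss, but the evidence is limited and qualitative, and the difference has not been established on the same sheaths. It might come down to detectors or settings, in which case your own confocal could do the job.

Your adviser is right about what is at stake. Bright pieces may still be joined, and if you subtract every apparent gap, you turn undetected membrane into myelin loss. You will also see real loss on either instrument. These sheaths shorten gradually, and most are gone in about a month.

So begin at the confocal, before the main experiment, with a few fragmented sheaths and their healthy neighbors. Turn up the power or average more frames. Ask whether each gap is brighter than the background nearby. Then step through the slices, because blur and crossing processes can fool you. You are looking for a fine strand that stays on the path of the sheath.

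If you find none, take those very sheaths to the two-photon. You can use 920 nm, or 950 nm if you need to avoid exciting mCerulean, with a 20×, 1.0 NA objective and z-steps of 1.5 µm.

When you come to measure, pick sheaths parallel to the pia and trace the EGFP on eight-slice projections. Keep every dim connection in the length, and take out signal-free breaks longer than 1.5 µm. Divide by baseline length and multiply by 100. Where a gap is still ambiguous, present your sum as a lower bound and show the end-to-end span as well.

Now you can decide about your schedule. If the adjusted confocal reveals connections, run all five weeks that way, baseline included. If it takes two-photon to recover meaningful length, move the whole series. If two-photon adds little or nothing, stay where you are.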